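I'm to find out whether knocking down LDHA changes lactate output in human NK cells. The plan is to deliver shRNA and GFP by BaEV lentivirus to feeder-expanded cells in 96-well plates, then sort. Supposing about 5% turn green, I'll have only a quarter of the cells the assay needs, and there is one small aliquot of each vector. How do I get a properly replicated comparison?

The lactate comparison depends on fixing transduction first. Even five times the vector would only roughly double my yield. Medium thickened to 3 centipoise should give about five- to eightfold more, without detectable toxicity. I'll take the published percentage for that viscosity with 56 kDa methylcellulose, and add 3% stock in IMDM at final volume × target percentage / 3, counting cells and vector in the volume. Knockdown and control cells will both get 24 hours in it, then a warm wash and further expansion. I'll sort for the assay on day nine.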